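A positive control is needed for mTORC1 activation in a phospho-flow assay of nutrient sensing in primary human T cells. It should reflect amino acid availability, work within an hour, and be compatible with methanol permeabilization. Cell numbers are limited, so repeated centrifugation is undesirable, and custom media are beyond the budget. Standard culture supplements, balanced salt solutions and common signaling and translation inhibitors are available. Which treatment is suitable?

Use amino acid add-back after a short starvation in balanced salt solution, which needs only one spin before fixation.

1. Pellet the cells from a large volume of HBSS containing glucose, calcium and magnesium, aspirate thoroughly, and resuspend in the same solution.
2. Divide into wells and starve for 30 minutes at 37 °C.
3. Add 50× MEM essential amino acids to 1× to 2×, plus 2 mM glutamine, for 25 to 30 minutes. Neutralize the mix first, as the concentrate is acidic.
4. Add formaldehyde directly to 2% for 10 minutes, pellet, permeabilize in ice-cold 90% methanol, and stain for phospho-S6 Ser240/244, which is more specific to mTORC1 than Ser235/236.

Include a starved well and an add-back well pretreated with 100 nM rapamycin. Resting T cells respond weakly, so use preactivated cells or provide anti-CD3/CD28 in all wells.

If even one spin is too costly, cycloheximide at 10 µg/mL for 30 to 60 minutes in complete medium can serve as a staining control, once validated in your cells. It spares intracellular amino acids, but may also deplete short-lived mTORC1 inhibitors such as NPRL2 and REDD1, so use add-back to show a response to amino acids.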